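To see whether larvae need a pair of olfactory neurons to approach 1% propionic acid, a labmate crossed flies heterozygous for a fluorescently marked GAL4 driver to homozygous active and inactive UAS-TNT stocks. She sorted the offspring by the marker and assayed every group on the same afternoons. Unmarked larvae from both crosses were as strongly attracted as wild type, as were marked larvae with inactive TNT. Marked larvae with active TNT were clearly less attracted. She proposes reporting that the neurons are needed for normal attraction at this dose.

**Review:** Most people would begin by comparing active and inactive TNT among the driver-bearing larvae, and here that gives the right reading. It misleads when the active strain lowers attraction by itself at the chosen dose, a defect that inactive TNT cannot expose. Her unmarked larvae from the active cross carry that very insertion without the driver, and they responded normally. She has no strain deficit to escape, so repeating the work at a higher concentration is unnecessary.

She can finish the analysis as usual. Each plate yields a preference index, calculated as the odor-zone count minus the solvent-zone count, divided by their sum. A two-way ANOVA on driver presence and TNT form should be followed by post-hoc comparisons of the silenced larvae with the marked inactive group and with their own unmarked siblings. She should give the size of the reduction with a confidence interval.

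Provided both comparisons bear out the drop, I support her conclusion. She is right to confine it to 1%, because another concentration could recruit other neurons.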